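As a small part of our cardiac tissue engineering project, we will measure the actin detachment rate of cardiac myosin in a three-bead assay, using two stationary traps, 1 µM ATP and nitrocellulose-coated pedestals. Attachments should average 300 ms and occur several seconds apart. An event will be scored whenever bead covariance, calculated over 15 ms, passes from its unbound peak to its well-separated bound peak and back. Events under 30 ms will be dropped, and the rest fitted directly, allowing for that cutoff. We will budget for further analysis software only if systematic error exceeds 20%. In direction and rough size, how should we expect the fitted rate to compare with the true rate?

A 300 ms mean corresponds to about 3.3 per second, and roughly a tenth of attachments will fall below 30 ms. Ignoring that loss would lower the rate by about 9%, but your fit allows for it. The covariance window also shifts event boundaries, yet adding or subtracting a nearly constant time leaves the slope of an exponential tail unchanged.

The strongest case for a large error is that scored events might not correspond to single attachments. If noise split one attachment in four, the rate would be inflated by around your tolerance. That can happen with a single threshold, but here a false ending requires covariance to travel all the way to a well-separated unbound peak, which should be rare. Merging requires rebinding within about one window, and with gaps of several seconds that affects under 1% of events. Some attachments just above the cutoff will fail to reach the bound peak, leaving a slight excess of long events and lowering the rate by perhaps a few percent.

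Stationary traps do load the myosin, but typical soft traps exert under a piconewton after the stroke. At 1 µM ATP, most of the lifetime is spent waiting for ATP, a step with little load sensitivity. The preceding ADP release is brief and largely hidden by your cutoff. Actin sticking to nitrocellulose could mimic binding, but nothing here suggests it would be common on a normally blocked surface, and the sparse events make overlapping motors a minor contribution.

Expect the fitted rate to be close to the true rate at 1 µM ATP, probably low by a few percent, at around 3.2 per second against 3.3. I am confident that the bias will be well under 20%, though less sure of its sign. Fit as planned, without budgeting for further software.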